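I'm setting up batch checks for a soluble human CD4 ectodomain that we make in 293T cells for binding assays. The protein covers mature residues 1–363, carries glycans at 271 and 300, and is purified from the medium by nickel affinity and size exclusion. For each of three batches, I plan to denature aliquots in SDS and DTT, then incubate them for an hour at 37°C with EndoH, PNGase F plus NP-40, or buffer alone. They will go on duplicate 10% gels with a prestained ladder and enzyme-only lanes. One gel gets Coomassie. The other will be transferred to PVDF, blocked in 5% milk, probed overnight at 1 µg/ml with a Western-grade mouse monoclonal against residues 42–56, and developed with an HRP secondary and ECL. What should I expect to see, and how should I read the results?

Untreated protein should run at roughly 45–50 kDa, and PNGase F should reduce it to a sharper band near 41–43 kDa, depending on your tag. Each glycan contributes only 2–3 kDa, so the steps will be small but should resolve in adjacent lanes. Your antibody binds far from both sites, making loss of signal on deglycosylation unlikely, and the enzyme-only lanes will identify PNGase F near 36 kDa and EndoH near 29 kDa on Coomassie.

The EndoH lane takes more interpretation. Secretion does not guarantee that every glycan becomes complex, and I think it quite likely that one of CD4's will remain high-mannose or hybrid in some or all molecules. An intermediate band or doublet can therefore come from perfectly good protein. A band matching the PNGase F product would mean both glycans were sensitive, suggesting limited processing or immature protein released by dying cells.

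The main risk is that a poor digest can mimic these patterns. No shift could mean two complex glycans or inactive EndoH, and a partial shift could mean one sensitive glycan or an unfinished reaction. An hour is normally enough for denatured protein, but PNGase F working says nothing about EndoH, and all three batches would agree if they shared a weak enzyme or unsuitable buffer.

Run your plan with one addition: digest a comparable amount of RNase B with and without EndoH under the same conditions, and resolve it on a 15% gel, since it would run near the front of yours. If it shifts completely from about 17 to 14 kDa, you can reasonably treat CD4's resistance as real. Batches then pass this check if they share the same EndoH pattern, partial or otherwise, and collapse to one antibody-reactive band with PNGase F.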